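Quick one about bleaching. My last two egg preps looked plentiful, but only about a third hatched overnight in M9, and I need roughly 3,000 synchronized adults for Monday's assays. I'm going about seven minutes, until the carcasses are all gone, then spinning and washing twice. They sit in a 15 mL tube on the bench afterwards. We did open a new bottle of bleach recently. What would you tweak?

You're most likely overbleaching. Fresh bleach is stronger, and by the time every carcass has gone, the eggs have taken damage too. Try 1 mL of 5 to 6% bleach, 0.5 mL of 5 M NaOH and 3.5 mL of worms in water. Check that the new bottle is plain bleach, and use about 0.7 mL if it's 8.25%.

Shake, watch from three minutes, and stop when most adults have broken open but some fragments remain, usually at four to five minutes. Immediately fill with M9, spin for a minute at about 1,000 g and wash three or four times, since bleaching continues in the pellet.

Poor aeration is the other suspect. Hatch in 5 to 7 mL on a rocker at about 20°C, at no more than roughly five eggs per microliter. To tell the two apart, put 100 washed eggs on a plate. Poor hatching in both places points to the bleach, while poor hatching only in the tube points to air or crowding.

For Monday, count live L1s in three 10 µL drops and plate about 4,000, at 1,000 per well-seeded 10 cm plate. They need roughly 55 to 65 hours at 20°C to reach adulthood, so bleach Thursday and plate late Friday. Starting with 12,000 eggs covers you even if hatching doesn't improve.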